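When a label reaches only part of a population, whatever the remainder does gets credited to somebody else.

Take the mouse ear. All its hair cells contain the protein MYO7A, so you'd expect that gene's standard promoter to mark them all. Yet it is essentially silent in outer hair cells at the cochlear base, which probably start the transcript elsewhere.

Or take the fly, where a genetic driver named for the peptide sNPF lights up some brain regions reliably. It rarely marks the clock neurons that contain the peptide, possibly because it copies only part of the gene's regulation. In both animals, convincing bright cells tell you nothing about how many were missed.

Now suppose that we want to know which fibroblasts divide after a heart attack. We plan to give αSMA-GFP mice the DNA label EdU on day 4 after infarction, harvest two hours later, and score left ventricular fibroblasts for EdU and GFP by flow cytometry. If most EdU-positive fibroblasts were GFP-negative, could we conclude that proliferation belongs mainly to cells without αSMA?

Again we'd be reading a promoter's silence as a protein's absence, which shortchanges the marked class. Any dark myofibroblast is our basal hair cell or clock neuron, and its division would be booked to the wrong side. We could dismiss the very cells that are multiplying.

The analogy can't give you the size of the gap, so here it is. On day 4 this reporter shows only about a fifth of αSMA-positive cells, although nearly nine in ten green cells are authentic. It probably lags, and unlike the ear's promoter it recovers, with both measures above 90% by day 10.

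So we couldn't draw that conclusion. A validated day 10 harvest would describe later proliferation. For day 4, since we're fixing for EdU anyway, stain αSMA itself, set its threshold with a fluorescence-minus-one control, and count dividing cells within the antibody-positive and antibody-negative groups.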